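A hasty reader, seeing worms respond alike to glucose and its unmetabolized mirror image, would blame osmotic stress. But L-glucose can be active itself, possibly through chemical reactivity that the two share. Comparison with an unrelated solute, sorbitol, can uncover the glucose effect that subtraction erased.

In bacteria, the arabinose used to induce CRISPR silencing can itself suppress a carbon-utilization gene, probably through catabolite repression. An arabinose-matched control then has little activity left to lose. In both cases, the control has already travelled in the treatment's direction.

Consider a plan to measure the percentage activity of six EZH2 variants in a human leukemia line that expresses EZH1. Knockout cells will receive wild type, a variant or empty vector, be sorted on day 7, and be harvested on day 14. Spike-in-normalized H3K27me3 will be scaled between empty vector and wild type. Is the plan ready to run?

Its zero is likewise an intervention that may move the readout. Empty vector corresponds to L-glucose, with methylation probably supplied by EZH1 as its unrecognized activity. Like arabinose, it also narrows the range. If it lay an illustrative 20% of the way from dead enzyme to wild type, a half-active variant would score 38%, and an inactive one −25%, falsely suggesting special dominant-negative behavior.

The plan needs another arm. Arabinose can often be omitted, but the knockout is essential, so the reference must change. Because EZH1 protein climbs after knockout and recedes with active or inactive rescue, set zero with catalytically dead EZH2, such as Y731F, checking isoform numbering. Confirm expression and assembly for every construct, and blot EZH1 in all arms. Score each replicate as 100 × (variant − dead)/(wild type − dead), and show empty vector separately on that scale.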